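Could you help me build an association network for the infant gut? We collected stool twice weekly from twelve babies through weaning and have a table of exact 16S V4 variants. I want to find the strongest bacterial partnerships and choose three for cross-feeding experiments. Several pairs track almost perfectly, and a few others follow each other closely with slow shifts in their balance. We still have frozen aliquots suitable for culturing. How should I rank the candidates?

First establish which nodes are organisms. Your strongest edge could join two 16S copies from one bacterium, leaving no partnership to culture. Yet collapsing all the perfectly tracking pairs could discard your best cross-feeders, since dependent species can track within counting noise. Slow shifts do not prove a partnership either, because strains carrying the same two copies in different proportions can replace one another.

1. List the strongly correlated pairs baby by baby. Inspect counts as well as proportions, since library size and normalization can each manufacture an edge.

2. Assign taxonomy with a curated gut reference, and align the two sequences to get their percent identity.

3. Put most of your effort into genomes. Download whole assemblies for both taxa and their near relatives, BLAST both variants against them, and save each variant's best full-length hit in every assembly. One reference 16S per species will miss alternative copies.

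4. Make one node when a tightly tracking pair matches exactly at different loci in a single genome. Flag a shifting balance as possible strain turnover. Confirm that the reads roughly follow the copy ratio, and reconsider if either variant is ever plentiful alone.

5. Retain two nodes when each sequence fits a different taxon and matches its partner's genomes poorly, however steady the balance. Compare that mismatch with the variation among those genomes' own copies, generally around 1% or less.

6. Mark near-identical pairs as undecided if no genome holds both, and build the network each way. Draft assemblies often lose copies, and your babies' strains may be unsequenced.

Now recompute the associations and rank the edges between clearly distinct organisms. These could still reflect a common habitat, so the cultures must test for cross-feeding. This way of sorting pairs has had little validation, and a reference only shows that two variants can share a cell. If a doubtful pair affects your top three, sequence isolates from your aliquots first.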